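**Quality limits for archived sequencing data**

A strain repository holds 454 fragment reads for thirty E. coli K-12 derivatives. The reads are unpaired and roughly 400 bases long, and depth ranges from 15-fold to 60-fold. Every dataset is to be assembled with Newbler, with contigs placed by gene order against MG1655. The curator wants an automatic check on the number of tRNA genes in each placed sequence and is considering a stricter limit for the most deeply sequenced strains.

One limit serves all these depths, because read length governs tRNA recovery. Assembly stops at long tandem arrays and rRNA operons, and placement can reject the small contigs left over. Such arrays tend to vanish completely, along with most operon tRNAs, so merely discounting duplicates overestimates the yield. Of the 86 reference genes, a sound draft retains a little over half. Set the check at 46, allowing seven either way. This margin is only a starting point and should be adjusted using several reliable drafts prepared in the same way.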